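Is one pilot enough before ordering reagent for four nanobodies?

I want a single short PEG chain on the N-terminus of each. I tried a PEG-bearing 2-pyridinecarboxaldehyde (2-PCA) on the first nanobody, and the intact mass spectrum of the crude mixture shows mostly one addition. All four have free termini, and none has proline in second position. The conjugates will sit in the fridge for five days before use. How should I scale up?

Best answer: People commonly pilot one protein and apply that recipe to the rest, but yield, site and lifetime all belong to the particular protein–reagent pair. A 2-PCA can also attach persistently at positions that are neither terminal nor lysine, so one addition does not prove placement. Evidence for that is narrow and its frequency is unknown, so test your own nanobodies.

Before ordering, try each with two different 2-PCAs, a triazolecarbaldehyde and an oxazoline. Use 50 µM protein and 100 equivalents in phosphate, pH 7.5, for 23 hours at 37 °C. Take spectra before and after 24 hours of dialysis at 4 °C. Divide the singly modified intensity by that of all forms, including unmodified protein, and report multiple additions separately. If those survive dialysis, the single addition is suspect too, so map it by digestion and tandem MS or switch reagent.

Then follow five days in the fridge under dialysis, since leftover reagent reattaches and hides loss. Buy whatever leaves each nanobody with the most correctly placed single label on day five.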